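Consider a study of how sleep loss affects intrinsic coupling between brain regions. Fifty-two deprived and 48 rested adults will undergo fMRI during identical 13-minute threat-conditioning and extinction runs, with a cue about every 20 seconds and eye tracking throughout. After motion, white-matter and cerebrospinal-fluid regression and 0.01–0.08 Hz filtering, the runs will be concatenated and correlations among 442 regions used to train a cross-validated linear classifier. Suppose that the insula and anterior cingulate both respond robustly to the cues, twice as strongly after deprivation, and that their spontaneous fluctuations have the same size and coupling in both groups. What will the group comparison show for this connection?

A correlation between two fMRI time series counts all their shared variation, whether it arises spontaneously or because both regions respond to the same stimulus. A cue every 20 seconds drives responses at about 0.05 Hz, inside the retained band, and regressing out motion, white matter and cerebrospinal fluid leaves those responses largely intact. Doubling their amplitude quadruples the shared variance they contribute.

For a rough illustration, give each region a spontaneous variance of 1 and a spontaneous correlation of 0.3. A common cue response with variance 0.25 raises the measured correlation to 0.55/1.25, or 0.44. After deprivation, that variance becomes 1 and the correlation reaches 1.3/2, or 0.65.

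The insula–cingulate connection will therefore appear stronger in the deprived group, although intrinsic coupling is identical. The classifier may use this difference and cross-validate well, but the feature would not be expected to distinguish the groups at rest. To assess intrinsic coupling, remove the cue responses with a flexible model, such as a finite impulse response model, before correlating the residuals, or collect resting scans.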